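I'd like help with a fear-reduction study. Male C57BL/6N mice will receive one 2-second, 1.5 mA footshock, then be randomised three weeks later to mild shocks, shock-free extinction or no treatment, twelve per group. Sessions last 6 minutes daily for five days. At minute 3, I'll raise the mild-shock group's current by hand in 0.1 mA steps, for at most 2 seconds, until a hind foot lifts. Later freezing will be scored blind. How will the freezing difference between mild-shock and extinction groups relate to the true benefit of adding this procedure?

The two groups share the original conditioning, the three-week delay and 30 minutes of context exposure. Randomisation balances initial fear in expectation, so ordinary extinction, handling and elapsed time should largely cancel. What remains is the mild shock and the way it is delivered.

One feature that does not cancel is that the current stops when a hind foot lifts. This is an escape contingency, which could teach movement and so lower freezing without lowering fear. To create a difference of ten percentage points in a three-minute test, however, it would need to produce 18 extra seconds of movement with no shock present. Training comprises only five events, totalling at most ten seconds, and the response is a brief, largely reflexive lift. Sustained instrumental responding in mice generally takes many more trials. Some contribution is possible, but a dominant one is unlikely, and any real fear relief from controlling the shock belongs to the procedure's benefit.

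Manual delivery also means that the operator watches one group closely and that doses vary between mice. Dose variation is part of a titrated treatment, so it does not bias the group comparison. Operator presence could matter if confined to that group, but is easily matched by standing in the same place at minute 3 of extinction sessions. Freezing should be compared in an identical, shock-free test, because post-shock activity would contaminate scores from treatment sessions.

On that basis, the difference should be a fair estimate of what adding the whole procedure does to freezing beyond extinction alone, with no large built-in bias. It need not be a benefit, since mild shocks could also maintain fear. The comparison cannot show whether any effect comes from experiencing a weaker shock or from controlling it. That separate claim would need a yoked group, while a claim of broader fear relief would be strengthened by a measure such as context avoidance.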